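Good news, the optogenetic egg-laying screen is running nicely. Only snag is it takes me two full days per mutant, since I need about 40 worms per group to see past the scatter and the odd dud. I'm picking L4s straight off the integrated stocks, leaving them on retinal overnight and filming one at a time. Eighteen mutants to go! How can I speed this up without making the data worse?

I'd tighten the staging first, then film several worms at once. My best bet for the scatter and duds is age: L4 lasts around ten hours, so the next morning some animals have a full uterus and others have barely any eggs to lay.

Pick only mid-L4s with the Christmas tree vulva, and assay at a fixed time about 30 to 36 hours later at 20°C. Mutants may develop more slowly, so check that each has a row of eggs. Keep stocks well fed and uncrowded for two generations, and use fresh retinal lawns kept dark, with your usual dose or about 100 µM in the OP50. Before stimulating, exclude animals that are injured, eggless or missing the marker, but keep nonresponders afterward, since they may be your phenotype.

Next, put five to ten worms on a small, thin lawn, or one per agar well if you want individual counts. Check that light intensity is even across the field, and let them settle for a fixed time while you film the previous plate. If you only need eggs per stimulus, skip the movies and count eggs before and immediately after the light. With pooled counts, the plate becomes your replicate.

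Spend one day comparing the old and new methods on your control and a mutant with a known effect. Required sample size scales with variance, so cutting the standard deviation by 30% takes you from 40 worms to about 20. If the scatter doesn't shrink, keep 40 and let parallel filming save the time.

Then run three or four mutants per session against a shared control, blinded and interleaved, spreading each over at least two days. Screen at 15 to 20 worms each, and confirm hits and borderline cases with a fresh, full-sized set, including no-retinal controls. Count eggs in the uterus for any hits, because a mutant that carries fewer can look like one that responds poorly.

If your integrant is wzIs30, some duds may have malformed HSNs, which occur in some homozygotes. The effect on counts is uncertain, but a more susceptible mutant could become a false hit, so inspect HSNs by YFP in duds, hits and controls. Confirm hits in heterozygotes, whose HSNs usually develop normally: mate transgene-homozygous males to otherwise identical nontransgenic hermaphrodites (both parents homozygous for the mutation) and pick YFP-positive L4s, making controls the same way.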